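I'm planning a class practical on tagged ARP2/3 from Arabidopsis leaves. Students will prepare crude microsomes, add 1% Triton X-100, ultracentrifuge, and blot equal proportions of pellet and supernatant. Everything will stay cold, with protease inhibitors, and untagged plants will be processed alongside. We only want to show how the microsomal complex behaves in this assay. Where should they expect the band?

Degradation is the usual fear with a class, but cold buffers and inhibitors cover that.

What catches my eye is a peripheral complex being exposed to detergent. Dissolving membranes can release their passengers, and if those are rinsed away unseen, they appear to have been absent all along. ARP2/3 suffers this in aldehyde-fixed leaf cells, which is why immunostaining calls for MBS crosslinking before and during fixation, rather than an untested switch to saponin.

For that to spoil your practical, the attachment would have to give way in your material. You are using crude microsomes, precisely the preparation in which ARP2/3 resists 1% Triton, and you are drawing no conclusions about stained cells.

Expect the band mainly in the pellet. Keep the Triton, add no crosslinker, and run the practical as written.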